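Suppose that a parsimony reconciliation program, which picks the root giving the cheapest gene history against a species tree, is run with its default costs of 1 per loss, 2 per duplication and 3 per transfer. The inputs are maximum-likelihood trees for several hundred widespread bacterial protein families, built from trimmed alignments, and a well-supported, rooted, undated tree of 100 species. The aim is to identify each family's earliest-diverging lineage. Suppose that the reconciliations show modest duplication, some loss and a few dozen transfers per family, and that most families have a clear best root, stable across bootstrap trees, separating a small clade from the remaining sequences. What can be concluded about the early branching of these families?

A clear best root means that one position is cheapest under the chosen costs, and its value depends on how much of that saving reflects real ancestry. With a few dozen transfers at 3 each, a family's total cost is around a hundred or more. Moving the root changes only the events along the path between the two positions, so the winner may be decided by one or two events. A reconciliation that was 90% correct would still contain several mistaken ones, enough to settle the choice.

Those mistakes need not be random. A small clade that acquired its gene from a distant donor sits awkwardly in the gene tree, and explaining it requires a transfer and often a loss. Placing the root beside it can recast part of that conflict as an ancient split, saving cost. Every family offers dozens of such candidates, and the program selects whichever saves most. An undated species tree adds freedom, because transfers between lineages that never coexisted are not fully excluded.

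The recurring shape offers little reassurance. A tree of 100 sequences has 197 branches, of which 100 lead to single sequences and many others to small groups. An uninformative or biased root would therefore usually separate a small clade from the rest, just as observed.

Bootstrap stability does argue against sampling noise in the alignments, and the well-supported species tree makes error there a lesser concern. However, a real transfer appears in every replicate, and each is scored with the same costs, so a systematic misrooting would be reproduced faithfully.

These results do not establish the small clades as the earliest-diverging lineages. There is a substantial risk that many are transfer-driven rooting artefacts, and confidence in any individual root should be low. Treat the early branching as unresolved unless the pipeline recovers known roots in simulations with comparable transfer rates and the real roots agree with an independent method, such as minimal ancestor deviation.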